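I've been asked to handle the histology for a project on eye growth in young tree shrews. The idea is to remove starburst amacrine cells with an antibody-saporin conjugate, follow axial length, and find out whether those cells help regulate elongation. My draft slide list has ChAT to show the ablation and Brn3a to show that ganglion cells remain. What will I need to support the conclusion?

Neither of my markers reports on horizontal cells. In developing ferret retina, a starburst immunotoxin depletes them as heavily as its target, despite selective antibody staining and survival of most ganglion cells. For tree shrews, I can assume neither that damage nor a clean lesion. I'll add calbindin, calretinin and recoverin, count classes through every layer against saline controls at matched eccentricity, and measure thickness. I'll look for horizontal cells along the inner nuclear layer's outer edge. Any change in axial length goes into my report as an effect of conjugate treatment.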